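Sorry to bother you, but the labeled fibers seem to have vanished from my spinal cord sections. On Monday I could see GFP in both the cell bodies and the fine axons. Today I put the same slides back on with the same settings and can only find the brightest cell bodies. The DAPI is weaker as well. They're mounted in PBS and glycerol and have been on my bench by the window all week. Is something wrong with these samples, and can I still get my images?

Your slides have most likely bleached in the daylight, and there's a good chance you can still get your images. PBS and glycerol offers no antifade protection, and thin axons disappear first because they contain the least GFP. The weaker DAPI fits too. Bleached GFP is usually still recognized by antibodies, so staining should bring the fibers back.

First, image a spare section kept in the dark, or another reliably bright slide. If that is also dim, have the microscope's light source and light path checked. Otherwise, stain as follows, using spare sections if you have them:

1. Remove any sealant and soak the slides in PBS until the coverslips slide off without force. Wash three times for 5 minutes.
2. Block for an hour in PBS with 5% normal serum and 0.3% Triton X-100.
3. Incubate with anti-GFP overnight at 4°C, typically at 1:500 to 1:1000. Allow two nights for thick sections.
4. Wash three times for 10 minutes, then add secondary at 1:500 for two hours in the dark. Alexa Fluor 488 works well, or use 647 if green autofluorescence is high.
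5. Wash, repeat the DAPI, and mount in an antifade such as ProLong Gold, letting it cure overnight.

Try one slide before doing the rest. If the tissue has dried out or grown mold, or the staining stays weak, cut fresh sections from any remaining cord.

Store the finished slides in a closed box at 4°C and image within a few days, finding your field at low illumination and capturing the axons first. Antibody-stained brightness won't be comparable with Monday's native GFP, so stain every group the same way, ideally from unexposed sections, if you plan to quantify.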